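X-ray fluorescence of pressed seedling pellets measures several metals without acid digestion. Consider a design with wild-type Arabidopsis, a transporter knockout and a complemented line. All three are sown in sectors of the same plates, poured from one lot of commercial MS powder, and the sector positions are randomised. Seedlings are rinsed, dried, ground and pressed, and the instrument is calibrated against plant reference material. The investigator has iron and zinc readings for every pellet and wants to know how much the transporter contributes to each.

A seedling's metal content depends on the chelators in its medium as well as the metals supplied. Commercial MS can contain citrate, which the standard formula lacks. One product has 50 µM, a substantial amount beside 100 µM iron and 30 µM zinc. Citrate can lower seedling iron and open a zinc gap between otherwise similar genotypes. Shared plates cannot cancel an effect that differs between lines, and elemental analysis of the medium will miss it. Build the medium yourself and vary citrate deliberately.

1. Prepare the baseline from individual salts. In mg per litre, use NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440.
2. From 1000× stocks, supply final amounts in mg per litre of H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. Supply FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3 from a 100× stock kept dark.
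3. Check other additives for citrate. Split the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.
4. Grow every line on each medium and on the original powder, whose full composition you should request.
5. Harvest at least three pools of about 200 seedlings per combination at day 10. Match ages exactly and add a later harvest if possible, since differences can emerge with age even without citrate.
6. Divide each line's metal content by the wild type's on the same medium, and test the genotype-by-citrate interaction. Check whether adding the powder's citrate concentration reproduces its result.

Steady ratios suggest that citrate matters little. Report a citrate-dependent difference as a conditional phenotype, stating the medium's source and citrate concentration. Evidence for the effect is narrow, so let these plates decide whether it applies to your lines.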